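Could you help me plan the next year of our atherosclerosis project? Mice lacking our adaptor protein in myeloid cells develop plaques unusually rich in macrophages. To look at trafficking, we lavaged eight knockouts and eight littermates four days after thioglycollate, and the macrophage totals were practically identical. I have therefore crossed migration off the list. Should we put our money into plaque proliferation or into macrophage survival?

Put migration back on the list before you commit the money. A late count roughly reflects influx divided by the per-cell loss rate. Sluggish cells may both arrive and depart slowly, leaving a normal total. That explanation is unproven and its frequency unknown, but you can test your line directly.

1. Pilot your lipopolysaccharide (LPS) batch in wild-type mice using steps 2 and 3. Counts must clearly fall, or the assay cannot be interpreted.
2. Give 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize each genotype to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS.
3. Lavage four hours later. Obtain absolute numbers of live F4/80-positive macrophages, excluding eosinophils.
4. Calculate retention, R, as the LPS geometric mean divided by the PBS geometric mean. Regress log counts on genotype, treatment and their interaction. Exponentiating the interaction gives Q, knockout R over control R, and values above 1 suggest impaired exit. For 80% power, allow about 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts.
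5. Whatever those counts show, run transwells with cells unexposed to LPS, from about six mice per genotype. Seed 100,000 in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside at 18 hours. Compare basal and stimulated migration separately, since fold changes can conceal general slowness.

If the confidence interval for Q excludes 1 and the transwells agree, make plaque trafficking one of your aims. If both assays' intervals lie inside equivalence margins chosen beforehand, prioritizing proliferation or survival is reasonable. Anything else leaves the question open. Should the assays conflict, check viability and LPS-induced cytokines, or follow labeled cells to draining nodes, because death, adhesion, clotting and altered LPS sensing can all affect recovery.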